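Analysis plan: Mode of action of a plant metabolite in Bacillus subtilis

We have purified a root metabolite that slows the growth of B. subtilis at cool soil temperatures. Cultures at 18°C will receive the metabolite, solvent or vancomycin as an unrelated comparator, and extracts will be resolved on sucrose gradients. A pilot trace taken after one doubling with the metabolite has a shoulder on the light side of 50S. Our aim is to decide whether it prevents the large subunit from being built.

The natural first analysis is to integrate the shoulder at one doubling and count any excess over solvent as precursor, taking for granted that vancomycin will add nothing. We will not rely on this. In E. coli, a similar period in vancomycin at 15°C can yield material near 40S, the position of authentic 50S precursors, perhaps because cells lyse. That effect is sparsely documented and may not extend to Bacillus, so we will measure our comparator's behavior.

Design. MICs and doubling time will be established at 18°C. Metabolite, solvent, vancomycin and erythromycin arms will receive [14C]-uridine at dosing. All will be profiled for counts and A260 at about 1%, 15% and 100% of a doubling.

Eligible samples. We will log turbidity and RNA in the medium. If there is lysis or an extra vancomycin peak, the main comparison will move to the preceding harvests.

Decision rule. The shoulder will be called a productive precursor only if it meets three criteria.

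1. It must acquire label at an early harvest. A shoulder seen only at the end will be reported as possible damage.
2. It must have an immature composition. Absolute 16S and 23S amounts will establish the subunit, and primer extension will give immature/total 5′ ends relative to the same solvent fractions. Mass spectrometry against 15N-labeled ribosomes must reveal assembly factors, since breakdown can also remove late-binding proteins.
3. It must mature. After washout and addition of a 1000-fold excess of unlabeled uridine, its label must shift into 50S and 70S. We will follow this for at least three hours, with a parallel solvent chase to account for lingering incorporation.

Scope of the claim. We will propose direct inhibition only if bulk translation, cell-free translation and ribosomal protein synthesis remain intact above the MIC, because a protein shortage could stall assembly indirectly.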